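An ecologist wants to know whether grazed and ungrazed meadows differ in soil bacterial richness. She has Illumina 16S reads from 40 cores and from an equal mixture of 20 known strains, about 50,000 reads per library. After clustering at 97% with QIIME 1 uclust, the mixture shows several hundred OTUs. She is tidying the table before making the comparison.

Start from how counts arise. A taxon at proportion p, sequenced to depth D, yields about pD reads. Each mock strain therefore gets about 2,500, while a soil organism at 0.02% gets ten. A PCR chimera at 0.02% also gets ten.

A threshold sees only counts. Raising it until the mock shows 20 OTUs spares the abundant strains but deletes real soil organisms along with the artefacts. The filter must therefore stay mild, and artefacts must be recognised by sequence.

Remove non-16S reads before clustering, then discard OTUs totalling under three reads or under 0.00005 × all reads. For N equally deep libraries, an OTU confined to one needs N × 0.005% of it, here about 0.2%. This threshold is only a convention, so inspect neighbouring values with grazing labels hidden, and lower it if credible, locally abundant OTUs vanish.

If the mock remains several-fold too rich, look for mosaics of its references and matches to other libraries, and replace uclust with UPARSE, mothur or a denoiser. Finally, rarefy and check that any grazing difference holds across thresholds.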